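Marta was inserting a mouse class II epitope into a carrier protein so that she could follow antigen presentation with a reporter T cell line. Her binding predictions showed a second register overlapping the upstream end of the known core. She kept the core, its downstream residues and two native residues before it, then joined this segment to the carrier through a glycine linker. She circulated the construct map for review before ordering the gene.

The insert should include four native residues before the core, with the linker placed upstream of those. The third and fourth residues out can support potency, and glycines restore only part of their contribution. Embedding the epitope in a protein does not reliably compensate, so Marta could lose about half her potency. The overlapping register does not justify that cut, which may cost more than any competition. Evidence across epitopes is thin, so she should titrate both constructs and use the shorter only if its EC50 and maximal response repeatedly match.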